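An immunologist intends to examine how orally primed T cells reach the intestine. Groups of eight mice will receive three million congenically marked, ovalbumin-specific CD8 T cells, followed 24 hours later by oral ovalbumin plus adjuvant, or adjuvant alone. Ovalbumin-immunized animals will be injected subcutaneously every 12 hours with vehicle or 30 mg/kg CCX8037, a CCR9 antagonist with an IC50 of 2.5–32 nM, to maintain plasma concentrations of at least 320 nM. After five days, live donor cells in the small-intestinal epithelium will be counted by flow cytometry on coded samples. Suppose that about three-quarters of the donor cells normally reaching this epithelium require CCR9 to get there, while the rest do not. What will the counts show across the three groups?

The readout counts live, congenically marked cells recovered from the epithelium, so host lymphocytes should not contribute. Donor cells from blood or Peyer's patches could contaminate the preparation and mask inhibition, but with patches removed as usual they should be minor beside an antigen-driven influx. Without oral priming, donor cells remain largely naive and rarely enter the epithelium, so the adjuvant-only group shows this background.

Incomplete blockade deserves a calculation. At 320 nM, the antagonist is 10 to 128 times its IC50, giving roughly 91–99% inhibition on a simple binding model. Plasma protein binding or competition from CCL25 could reduce this, but even halving the dependent traffic would fail only if the effective IC50 rose about tenfold above the top of the stated range. Nothing given suggests such a shift, and 320 nM is the minimum exposure.

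The drug could also inhibit other chemokine receptors or impair priming, lowering counts independently of CCR9. That would require substantial activity at another target, for which there is no indication. It would tend to push counts below the CCR9-independent quarter or disturb donor numbers in lymphoid organs. If the drug had no effect at all, the two immunized groups would match.

The expected result is therefore very few donor cells with adjuvant alone, a large accumulation with ovalbumin plus vehicle, and a marked but partial reduction with CCX8037. Setting the vehicle group at 100, the CCR9-independent cells contribute 25 and the incompletely blocked cells roughly another 1–7. Treated mice should have roughly a quarter to a third of the vehicle count, still clearly above adjuvant alone.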